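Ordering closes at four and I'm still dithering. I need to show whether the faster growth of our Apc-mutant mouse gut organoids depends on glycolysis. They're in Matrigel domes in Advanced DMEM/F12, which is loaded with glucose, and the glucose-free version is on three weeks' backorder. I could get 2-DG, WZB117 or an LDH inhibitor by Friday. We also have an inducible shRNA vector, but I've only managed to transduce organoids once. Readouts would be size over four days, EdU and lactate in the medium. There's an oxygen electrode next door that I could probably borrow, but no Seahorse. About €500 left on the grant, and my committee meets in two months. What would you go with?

Order the LDH inhibitor, ideally (R)-GNE-140, plus ordinary glucose-free DMEM, which is widely stocked. Add 2-DG if the budget allows. Skip WZB117, since even low doses suppress respiration in some cells, which would make slower growth hard to interpret. That may not hold in organoids, so check with the electrode if you ever use it.

I'd make glucose titration the main experiment. Supplement the DMEM with your usual additives plus N2 and nonessential amino acids, then compare 0.5, 2, 5 and 17.5 mM glucose with 10 mM galactose, feeding daily. First check that the highest glucose supports normal growth, and remember that conditioned media carry glucose. If the DMEM fails, the backorder should still arrive in time.

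In your usual medium, try GNE-140 at 1, 3 and 10 µM, confirming that lactate falls within the first day, before size diverges. This tests reliance on lactate production, while the titration tests the need for glucose. Treat 2-DG (1 to 5 mM) as supporting evidence, since it also disrupts glycosylation.

Run wild-type organoids alongside in identical medium, with three independent repeats, because your claim needs the mutants' growth advantage to shrink. Normalize lactate to DNA and include cell-free domes as blanks. The shRNA and electrode can wait until after the committee.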